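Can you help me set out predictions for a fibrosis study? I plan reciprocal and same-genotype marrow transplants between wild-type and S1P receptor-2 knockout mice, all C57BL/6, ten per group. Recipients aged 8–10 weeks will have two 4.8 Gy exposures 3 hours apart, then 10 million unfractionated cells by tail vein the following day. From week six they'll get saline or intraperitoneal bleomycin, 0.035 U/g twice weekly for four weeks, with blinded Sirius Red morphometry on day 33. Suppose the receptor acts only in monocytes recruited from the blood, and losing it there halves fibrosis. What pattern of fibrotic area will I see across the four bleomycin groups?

I start by following the monocytes from the graft. A total of 9.6 Gy in split doses is a standard myeloablative treatment for C57BL/6 mice, and ten million marrow cells is an ample rescue. Monocytes turn over within days, so by week six roughly 90% or more should be donor-derived. Surviving host cells could dilute the contrast, but they would need to supply a large share of recruits to obscure it. With 10% host monocytes and a proportional response, a 50% reduction would merely become about 45%.

Next I follow them into the lung, where some host macrophages may persist alongside host fibroblasts, endothelium and epithelium. That would matter if the receptor acted in those cells, but under the stated assumption their genotype is irrelevant. The monocytes recruited during bleomycin treatment come from the donor marrow.

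Finally I follow the injury through to stained collagen. Irradiation can sensitise the lung and could hide a difference if fibrosis approached a ceiling. However, radiation fibrosis generally takes longer and higher doses, and systemic bleomycin usually gives patchy, submaximal scarring. All groups share the exposure, and the saline chimeras will reveal any raised baseline. That baseline includes normal structural collagen, which losing the receptor will not halve.

I therefore expect fibrotic area to follow donor genotype. Wild-type marrow into wild-type recipients and wild-type marrow into knockout recipients should give similarly high values. Knockout marrow into wild-type recipients and knockout marrow into knockout recipients should both show about half as much fibrosis above their saline controls. For illustration, if saline is 1 and the wild-type marrow groups reach 3, the knockout marrow groups should be near 2, with no appreciable recipient effect or interaction.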